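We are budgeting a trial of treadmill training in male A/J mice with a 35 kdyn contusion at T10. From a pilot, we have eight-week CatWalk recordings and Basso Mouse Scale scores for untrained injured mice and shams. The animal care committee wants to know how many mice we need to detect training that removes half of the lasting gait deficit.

Sample size depends on the gap that training can close, so start with how that gap arises. Each gait score combines the strain's natural walk, the injury and noise. Uninjured A/J mice already have a regularity index near 50% and abnormal print positions. Mild contusion may add little to either, and halving a gap quadruples the mice required.

The walkway also records which paws are down together, which can change even when step order is already irregular. For A/J, therefore, base the calculation on girdle support:

Girdle support = 100 × time on only both forepaws or only both hindpaws / total time analyzed.

Keep four-paw support secondary. Average at least three uninterrupted crossings per mouse, then estimate the injured-minus-sham difference, D, and the between-mouse SD. For 80% power at two-sided α = 0.05, each group needs about 16 × [SD/(D/2)]², or 64 × (SD/D)², mice.

Evidence for this endpoint is limited. Before ordering animals, confirm that your pilot difference survives speed adjustment and agrees with the Basso scores.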